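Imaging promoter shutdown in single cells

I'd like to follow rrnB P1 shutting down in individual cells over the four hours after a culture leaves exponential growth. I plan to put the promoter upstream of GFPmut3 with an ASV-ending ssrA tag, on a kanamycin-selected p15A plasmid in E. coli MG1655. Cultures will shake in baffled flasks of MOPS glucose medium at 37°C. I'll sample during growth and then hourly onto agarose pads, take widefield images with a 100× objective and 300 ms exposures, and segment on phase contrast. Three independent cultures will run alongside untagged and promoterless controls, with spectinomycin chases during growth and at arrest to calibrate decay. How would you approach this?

Think about a cell that has just stopped growing and is lifted out of its flask. If it lands on a pad made with fresh MOPS glucose, it experiences a nutrient upshift. Its ppGpp falls, its nucleotide pools recover, and rrnB P1 can restart within a minute or two. GFPmut3 matures quickly enough that time spent settling, focusing and visiting fields could add new fluorescence, especially in dim, late samples. Differences in recovery could then look like differences in shutdown. You haven't specified the pad medium, so this is worth settling first.

The reporter also remembers earlier expression. ASV-tagged GFP has a half-life of very roughly one to two hours, and dilution stops when growth does. A silent promoter can therefore leave cells bright for much of your experiment, while differences in proteolysis can resemble differences in transcription. Your chases during growth and arrest sensibly address average decay, although spectinomycin also stops new substrates competing for ClpXP. They cannot recover each cell's shutdown time, particularly as every sample contains different cells.

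Other concerns seem smaller. Baffled flasks should supply enough oxygen for maturation, and MOPS limits acidification that could dim GFP. A single 300 ms exposure on a fresh field should cause little bleaching, and phase-contrast segmentation avoids losing dark cells. Plasmid copy number may drift at arrest, but extra copies should add little signal once the promoter is strongly repressed.

I would keep the construct and controls, with two precautions. Make the pads from filtered medium taken from a parallel culture at the same stage, and image within a few minutes of sampling. Then interpret the data as changing fluorescence distributions, using the chases to estimate the average fall in synthesis. I am fairly confident this will capture population shutdown, but assigning switching times to individual cells would risk mistaking reporter persistence for promoter activity.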